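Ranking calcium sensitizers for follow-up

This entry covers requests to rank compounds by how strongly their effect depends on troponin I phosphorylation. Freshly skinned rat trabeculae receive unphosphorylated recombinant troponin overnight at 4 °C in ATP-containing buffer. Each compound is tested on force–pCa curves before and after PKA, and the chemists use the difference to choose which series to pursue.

Freshly exchanged muscle can carry roughly one phosphate per troponin I, probably because retained kinases work overnight. This can blur the ranking.

1. After exchange, rinse with rigor buffer to remove the kinases' ATP.
2. Change to EGTA-free rigor buffer with 1 mM MnCl₂, because lambda phosphatase requires manganese.
3. Apply that enzyme (3,000 units/mL, one hour, room temperature) to strip both native and incoming troponin.
4. Give three ten-minute relaxing washes and test promptly to limit rephosphorylation.
5. Verify less than 0.1 mol Pi/mol by Phos-tag, since experience with this treatment is limited.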